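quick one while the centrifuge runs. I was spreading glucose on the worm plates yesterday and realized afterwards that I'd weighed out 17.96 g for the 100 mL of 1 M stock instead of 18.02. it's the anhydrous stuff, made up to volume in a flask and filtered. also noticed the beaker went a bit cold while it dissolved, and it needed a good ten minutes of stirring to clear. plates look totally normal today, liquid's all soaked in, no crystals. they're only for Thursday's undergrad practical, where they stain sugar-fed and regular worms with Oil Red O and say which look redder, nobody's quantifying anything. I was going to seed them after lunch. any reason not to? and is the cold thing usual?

Go ahead and seed them. Your stock is 0.997 M, only about 0.3% low, which is less than the error in spreading it and will make no difference to the staining.

The cold is usual too. Glucose absorbs heat as it dissolves, and ten minutes of stirring is normal at that concentration. Next time, adding the powder gradually to warm water will speed it up. Just let it cool before making up to volume.

For Thursday, use worms of the same stage in both groups, since age affects redness too, and filter the diluted Oil Red O just before use so the students aren't looking at dye specks.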